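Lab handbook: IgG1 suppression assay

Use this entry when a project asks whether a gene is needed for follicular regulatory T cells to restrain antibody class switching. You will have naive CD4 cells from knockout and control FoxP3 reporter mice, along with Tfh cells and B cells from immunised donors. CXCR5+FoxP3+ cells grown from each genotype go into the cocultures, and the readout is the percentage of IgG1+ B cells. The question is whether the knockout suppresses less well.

Naive cells gain both markers from TGF-β, supported by their own IL-2.

1. Activate with anti-CD3/CD28, including TGF-β, anti-IFN-γ and anti-IL-4 immediately, because late TGF-β gives little CXCR5.
2. Omit IL-2, which represses CXCR5. Omit anti-IL-2 and IL-6/IL-21, which erode induced FoxP3 and could spoil your suppressors. Tregs isolated from immunised mice do tolerate IL-6/IL-21.
3. Sort on day 3.5, when controls should reach about 40% or more double-positives. Pilot this, as the estimate is one laboratory's.
4. Verify FoxP3 intracellularly, since reporters linger, then compare IgG1 suppression using equal cell numbers.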